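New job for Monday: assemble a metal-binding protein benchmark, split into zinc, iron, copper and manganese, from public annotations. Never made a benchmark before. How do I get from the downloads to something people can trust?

Start with reviewed UniProt entries from one recorded release, keeping those with experimental evidence (ECO:0000269) for a metal cofactor or binding site. Map ChEBI identifiers to your four metals, allow multiple labels, and decide whether haem and iron-sulfur clusters count. BioLiP or MetalPDB is better for residue-level labels, but watch for crystallisation additives and substituted metals.

Unannotated proteins may still bind metal, so choose well-studied presumed negatives matched for length and taxonomy, including some calcium and magnesium binders.

Cluster with MMseqs2 at 30% identity and split whole clusters roughly 70/15/15, checking for leftover homology between splits. Read the evidence for about 25 entries per metal, especially manganese, which often substitutes for magnesium in assays.

Publish the scripts, fixed splits and per-metal precision-recall results, with a BLAST baseline to beat.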